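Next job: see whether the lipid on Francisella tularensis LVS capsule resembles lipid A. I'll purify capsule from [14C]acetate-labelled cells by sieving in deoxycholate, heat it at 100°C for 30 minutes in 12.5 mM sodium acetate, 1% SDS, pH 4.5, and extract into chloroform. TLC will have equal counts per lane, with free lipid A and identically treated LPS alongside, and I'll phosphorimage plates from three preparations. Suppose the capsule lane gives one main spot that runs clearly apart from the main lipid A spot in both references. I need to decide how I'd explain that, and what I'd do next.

Let's start with what the spot represents. Heating at pH 4.5 cleaves acid-labile linkages such as the one between Kdo and lipid A, while largely sparing acyl chains. We are therefore looking at a labelled, chloroform-soluble product released under conditions that free lipid A from LPS.

Could it be an unusual minority, with the main anchor still attached? Equal counts per lane would hide a poor yield. For that to mislead us, however, most capsule lipid would need a second, resistant linkage. These conditions suit Kdo cleavage, and SDS keeps the substrate dispersed, so incomplete hydrolysis would more likely give us less of the same lipid. Nothing here points to two populations, and we can check by measuring fatty acids left in the aqueous phase. Total aqueous counts won't do, because acetate labels sugars too.

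Could the treatment have created the difference? Loss of phosphate or an acyl chain would shift a spot, but the LPS went through the same procedure and should show the same damage. Residual SDS or heavier loading could distort one lane, though a clean separation across three preparations makes that a weak explanation.

We should read this as a real difference: the main lipid released from capsule is not the predominant lipid A species of either reference. It could still belong to the lipid A family, since changes in acyl number, phosphate or galactosamine substitution can move a spot considerably. Release by mild acid fits that explanation, although it doesn't prove a Kdo linkage.

Next we would co-spot the samples and see whether the capsule product matches a minor reference species. We would then elute it and analyse its fatty acids, looking for 3-hydroxy C18:0 and C16:0, and run mass spectrometry on an unlabelled preparation. Hydroxy acids on a glucosamine backbone would establish a lipid A variant, while their absence would point to a different anchor.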